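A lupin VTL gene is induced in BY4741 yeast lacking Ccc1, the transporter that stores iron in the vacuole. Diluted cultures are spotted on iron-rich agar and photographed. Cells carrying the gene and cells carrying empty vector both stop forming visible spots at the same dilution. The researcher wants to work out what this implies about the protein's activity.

A spot appears when cells tolerate the iron supplied. Tolerance depends on both the introduced protein and the host. Equal spots can therefore mean either no transport or too little benefit in that host. Replication holds the host constant, so it cannot separate these explanations.

It follows that the host must change. Use DY150 Δccc1, a W303 derivative that can reveal VTL rescue missed in BY4741, and repeat the comparison with all controls in that background before concluding anything. Start future candidates there too. This choice rests on limited observations, and the mechanism is unknown.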